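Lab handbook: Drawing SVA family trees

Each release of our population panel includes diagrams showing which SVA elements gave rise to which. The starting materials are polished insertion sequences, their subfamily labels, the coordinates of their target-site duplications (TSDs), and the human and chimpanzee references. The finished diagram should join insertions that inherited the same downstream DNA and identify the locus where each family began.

1. Use only accurate sequences with firm boundaries, because links may rest on a few bases.

2. Record everything between the consensus-aligned element and its downstream TSD, including repeats but excluding poly(A) and its isolated substitutions. Inherited segments run down to about 9 bp, so a 30 bp minimum erases branches.

3. Inspect every strong hit for long segments, since insisting on uniqueness loses families with members in the reference. A hit with a trailing poly(A), or inside an SVA's TSD pair, is probably a relative. Root the family at the hit with neither, usually shared with chimpanzee, even if its source SVA is missing.

4. Compare insertions bearing short segments with similar SVAs plus flanks, because genome searches cannot place them. Draw a link when the segment matches the sequence just past a candidate's tail, starting with that candidate's TSD. Leave the rest unresolved.

5. Draw short links dashed, as their error rate is unknown. Estimate chance matches as N/4^k (N candidates, k bases), and try unrelated flanks because A-rich segments exceed that estimate.

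6. Check that members sharing a segment agree on its origin, since disagreement suggests a misplaced link.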